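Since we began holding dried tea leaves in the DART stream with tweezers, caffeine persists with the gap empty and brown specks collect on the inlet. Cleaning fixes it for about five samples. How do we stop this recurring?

Stop putting bare leaves in the stream. The specks are almost certainly leaf fragments that blow onto the hot inlet and keep releasing caffeine, so each new leaf undoes your cleaning.

To keep analysing leaves directly, enclose them in filter paper, which retains fragments while letting vapour through, though weak ions may lose some signal:

- Fold a 7 cm disc of qualitative paper in half twice to make a cone. Put about 10 mg of leaf in the tip, tapping off dust away from the instrument.
- Clamp it shut with the tip on the gas axis, in the same position each time. Run an empty cone as a blank.
- Start around 200 °C for up to 30 seconds, rising towards 350 °C if needed. Stay below 400 °C and one minute, since paper can char and scorched leaves give off tar.

Alternatively, shake about 20 mg of tea in 1 mL of methanol for a few minutes, centrifuge or filter, and dilute a hundredfold. Run 2 to 3 µL dried on a glass tip or fresh mesh, going stronger only if you need minor components.

Before switching, clean the inlet, any ceramic transfer tube, the source cap and the tweezers, then run ten samples with an empty gap check after each. If specks return, fragments are still escaping and extracts are the way forward. A brown film or caffeine without specks points to condensed vapour, so use less sample or a shorter exposure at the edge of the stream, further from the inlet. Judge success against your freshly cleaned blank, as a trace of caffeine is common in laboratory backgrounds.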